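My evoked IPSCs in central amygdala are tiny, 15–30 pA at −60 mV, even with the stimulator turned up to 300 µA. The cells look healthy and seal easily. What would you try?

My first bet is too little chloride driving force. If you're using a gluconate or methanesulfonate internal, the IPSC probably reverses within about 10 mV of −60, so even a healthy 2 to 3 nS input gives only 20 to 30 pA.

On your next cell, keep the stimulus fixed and step the holding potential from −80 to 0 mV. If the response grows severalfold as you depolarise, you have your answer. You can then record at 0 mV with caesium methanesulfonate, which is best if you also want EPSCs from the same cell. Otherwise, stay at −60 mV and use about 130 mM CsCl for large inward currents, with 5 mM QX-314 to prevent escaping spikes. Isolate the IPSCs with 10 µM NBQX and 50 µM APV, and confirm them with 10 µM gabazine.

If you already use high chloride, look at the spontaneous IPSCs. Large spontaneous events alongside a tiny evoked response point to stimulation, most likely electrode placement. Basolateral amygdala stimulation drives mainly feedforward inhibition, which glutamate blockers remove. Put the electrode within the central amygdala, 100 to 200 µm from the cell and just into the tissue, and try a few sites. For medial division cells, try the lateral division. Start with 100 to 200 µs pulses at 20 to 100 µA every 15 to 20 seconds.

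If moving it makes no difference, check that current is actually being delivered. Flat isolator batteries, broken leads and damaged insulation are all common. Measure across a 10 kΩ resistor with an oscilloscope, where 100 µA should give 1 V, then try a fresh electrode or an ACSF-filled patch pipette.

If spontaneous events are also small or scarce, check that access is below about 20 MΩ and patch deeper cells, which keep more of their inputs. Once it's working, turn the stimulus down to about half-maximal, since high currents can damage the tissue around the tip.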